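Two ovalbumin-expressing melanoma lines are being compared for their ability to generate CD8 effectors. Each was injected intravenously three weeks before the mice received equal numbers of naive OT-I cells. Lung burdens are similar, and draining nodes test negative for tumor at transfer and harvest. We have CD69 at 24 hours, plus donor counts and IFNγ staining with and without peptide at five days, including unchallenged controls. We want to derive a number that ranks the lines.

Three weeks separate injection from transfer in both groups. To see why that matters, write effector yield schematically as E = T + I(t), where T is the established tumor's contribution and I(t) is a transient boost, probably from dying injected cells.

At day 1, I(t) can dominate. It then conceals the tendency of small lung nodules, even stable ones with clean nodes, to activate CD8 cells without making many IFNγ producers. The boost fades within about a week, so here E ≈ T, and direct comparison is valid.

Observed staining is peptide-dependent signal plus background. For each mouse, therefore, calculate f = IFNγ-positive donor fraction with peptide − fraction without peptide. With N donor cells recovered, E = N × f.

Rank the lines by E, using mice as replicates and unchallenged recipients as the baseline. Report f and CD69 alongside it to distinguish differentiation from recognition.

Priming outcomes are not uniform across laboratories or antigens, so check that the ranking repeats in your hands before generalizing.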